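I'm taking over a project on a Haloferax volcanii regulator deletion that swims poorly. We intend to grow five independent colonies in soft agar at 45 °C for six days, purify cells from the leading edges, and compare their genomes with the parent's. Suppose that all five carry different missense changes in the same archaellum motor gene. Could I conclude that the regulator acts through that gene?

Five different changes would persuade me that the gene was under selection. But I'd be collecting the front-runners in a race that intact cells could also run faster. In any such race, some mutations win by removing the handicap and others by suiting the course. Independent repetition is expected of both, so it can't tie a gene to the handicap.

The motor changes might simply move any Haloferax through agar more quickly. Each clone could owe its recovery to a second mutation, different every time, which I'd be tempted to dismiss. I would then draw a false link from regulator to motor and overlook the real pathway. I don't know that this occurs in archaea. It probably does in Listeria, where days in soft agar can select motor mutations in wild type.

So I couldn't draw that conclusion, because a gene hit in every isolate may reflect the assay alone. I'll give independent wild-type colonies the same six days and sequence two edge isolates plus their parent. Motor gene hits there would suggest general adaptation, without excluding some contribution to rescue. If there are none, I'll sequence just that gene in three more, since five controls miss a gene hit in half of lineages only about 3% of the time. I'll also group the mutant-only changes by pathway, then rebuild the best candidate and a motor allele, separately and together, in the unselected mutant.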